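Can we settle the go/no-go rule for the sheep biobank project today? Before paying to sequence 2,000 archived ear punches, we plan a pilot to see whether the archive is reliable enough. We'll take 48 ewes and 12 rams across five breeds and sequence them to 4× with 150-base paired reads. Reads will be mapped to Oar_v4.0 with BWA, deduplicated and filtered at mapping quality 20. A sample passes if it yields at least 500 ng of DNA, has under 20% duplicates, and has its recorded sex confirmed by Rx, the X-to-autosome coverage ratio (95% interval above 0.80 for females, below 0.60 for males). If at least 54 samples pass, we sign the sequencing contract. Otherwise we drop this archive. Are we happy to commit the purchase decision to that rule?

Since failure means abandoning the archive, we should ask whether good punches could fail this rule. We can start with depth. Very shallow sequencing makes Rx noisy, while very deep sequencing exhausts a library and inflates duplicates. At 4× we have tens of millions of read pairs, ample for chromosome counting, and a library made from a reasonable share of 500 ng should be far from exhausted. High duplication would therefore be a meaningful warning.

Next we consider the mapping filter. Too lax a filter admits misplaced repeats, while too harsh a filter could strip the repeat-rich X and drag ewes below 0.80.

Paired 150-base reads ought to map well, which tempts us to dismiss that. However, we would be assuming that the reference represents the X as well as it does the autosomes, and we have not checked. Any bias there would be shared by every ewe, so our score could fall to 12 without one bad punch. The rule would read a single calibration error as 48 unreliable samples.

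Thinking alone takes us no further than that vulnerability. Experimental evidence on this assembly, though still thin, suggests that it is real, with ordinary ewes giving Rx in the mid 0.7s under this filter, for reasons that remain unconfirmed. The sexes still separate clearly, because rams lie near 0.4, but the female cutoff is in the wrong place.

We should therefore decline to commit to these thresholds. We can check at no sequencing cost by plotting the 60 pilot values and looking for two groups, the upper at roughly twice the lower. We then set limits in the gap, beginning with intervals above 0.65 for females and below 0.50 for males, and only afterwards uncover the recorded sexes. If at least 54 samples pass that check along with the existing yield and duplicate criteria, we sign.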